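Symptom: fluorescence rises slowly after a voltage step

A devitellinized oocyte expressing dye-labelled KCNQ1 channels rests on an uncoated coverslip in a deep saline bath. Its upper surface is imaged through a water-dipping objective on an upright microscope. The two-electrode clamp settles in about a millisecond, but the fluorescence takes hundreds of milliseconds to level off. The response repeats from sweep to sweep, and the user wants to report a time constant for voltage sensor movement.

**Cause.** Traces like these arise when a voltage step moves the sensors and changes the surroundings of the attached dye. The signal follows the protein, provided that the observed membrane charges promptly. KCNQ1 is a slow channel, so this time course is plausible.

Charging can dominate when the light comes from membrane pressed against glass, as in TIRF of an oocyte's underside. Current must then travel through a narrow, resistive gap, and a polymer cushion is needed. Here the objective views the top of the cell, which faces open saline. The contact underneath does not delay that membrane, so the coverslip can remain uncoated.

**Action.** Analyse the recording normally.

1. Confirm that the measured voltage holds its commanded value throughout the step.
2. Correct for bleaching using sweeps at the holding potential.
3. Average the repeats and express the change as ΔF/F.
4. Fit an exponential beginning after the clamp settles, adding a second component only if the residuals require it.
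5. Report the time constants with the voltage and temperature.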